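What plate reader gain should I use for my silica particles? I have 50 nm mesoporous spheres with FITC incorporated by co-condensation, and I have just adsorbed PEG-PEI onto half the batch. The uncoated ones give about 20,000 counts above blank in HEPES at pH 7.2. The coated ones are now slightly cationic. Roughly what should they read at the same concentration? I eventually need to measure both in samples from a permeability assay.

Budget for only about 1,000 counts above blank. You might expect a cationic surface to repel protons and brighten fluorescein, but this coating can dim it around 5- to 20-fold, and twentyfold is the sensible starting guess for small spheres. That estimate is thinly supported, so check your batch.

Give the uncoated control identical incubation and washes, keeping the supernatants to look for shed dye. Pick a single gain that lifts the coated sample clear of background without saturating the control. At matched silica concentration, work out R = (coated − blank)/(uncoated − blank).

For the permeability assay, direct readings on a shared curve would badly undercount the coated material. Make standards from each dosing suspension in the assay medium. Adjust standards, blanks and unknowns to 1 M NaOH, rock overnight to dissolve the silica, and read at 490/520 nm. Each concentration is (signal − blank)/slope, with that formulation's slope.

Check R again afterwards. Movement towards 1 implicates the dye's environment, while a persistent gap suggests missing dye. Remember that free label crossing the barrier gets counted too.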